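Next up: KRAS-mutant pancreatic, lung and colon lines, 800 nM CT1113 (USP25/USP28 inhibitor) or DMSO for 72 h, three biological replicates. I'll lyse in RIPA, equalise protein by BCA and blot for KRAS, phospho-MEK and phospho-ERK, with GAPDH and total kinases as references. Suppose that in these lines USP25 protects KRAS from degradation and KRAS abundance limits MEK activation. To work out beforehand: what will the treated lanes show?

I start from the chain I've been given: inhibiting USP25 removes protection from KRAS, KRAS is degraded faster, and because its abundance is limiting, MEK phosphorylation falls. Three days should allow ample turnover for that to show.

I then ask whether the method suits this protein. RIPA lysis and blotting work best for proteins that dissolve in detergent and stay in the cleared supernatant. KRAS is lipid-anchored, so could I lose it in the pellet? The drug would have to move a large share into an insoluble pool, and RIPA readily dissolves the membranes that hold KRAS, so I think that unlikely. Phosphate groups survive with the usual cold handling and phosphatase inhibitors. Equal loading also assumes broadly comparable cells, and treated cultures may be sparser by 72 hours. BCA corrects for that, while GAPDH and the total kinases would reveal general protein loss severe enough to mimic a specific effect.

My other concern is USP28, which CT1113 also inhibits. Its substrates include MYC, so it could contribute to slower growth and alter signalling indirectly. To overturn my prediction, though, that effect would have to restore KRAS or drive MEK strongly enough to cancel the loss of a limiting input, and I have no good reason to expect that here. It does mean the drug alone couldn't prove USP25 responsible, which would take a knockdown, but that role is already assumed in the question.

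I therefore expect the treated pancreatic, lung and colon lanes to show weaker KRAS, phospho-MEK and phospho-ERK bands than their DMSO partners, with GAPDH, total MEK and total ERK roughly unchanged. Both phospho-to-total ratios should fall. The size of the drop will vary between lines, and phospho-ERK may fall less than KRAS because feedback buffers the pathway.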